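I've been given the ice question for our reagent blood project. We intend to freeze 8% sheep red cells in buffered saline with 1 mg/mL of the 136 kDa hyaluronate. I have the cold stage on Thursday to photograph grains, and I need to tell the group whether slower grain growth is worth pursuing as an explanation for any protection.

Most people would splat the hyaluronate solution beside plain saline and stop there. I'd be throwing out a real effect that way. This polymer and these cells each look inactive separately, but mixed they give grains about two-fifths smaller.

So Thursday needs two more groups: 5 mL of each solution with 400 μL of washed cells added. I'll compare those against each other, beside the cell-free pair, all in independent triplicate. I'll set the mechanism aside only if both pairs show nothing while a known inhibitor works in both backgrounds.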